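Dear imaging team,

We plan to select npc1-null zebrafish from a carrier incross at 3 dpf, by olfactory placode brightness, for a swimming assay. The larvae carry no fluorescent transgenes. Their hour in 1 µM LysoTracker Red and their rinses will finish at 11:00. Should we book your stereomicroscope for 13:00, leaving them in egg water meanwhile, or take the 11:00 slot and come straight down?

Dear colleague,

People usually ask about bleed-through into the red channel, but without transgenes you have no second label to cause it. What separates your options is the time since staining. If wanted and unwanted specimens both pick up a dye, and the unwanted ones shed it sooner, some fading is exactly what you need.

At 11:00, your mutants would be only slightly brighter than their far more numerous siblings. You would risk collecting normal swimmers and underestimating any defect.

Please book 13:00. Mutants of this age are recognised by how long they hold LysoTracker, probably in their oversized lysosomal compartment, and their signal lasts several hours. Keep the dishes dark at 28.5°C in dye-free egg water for the full two hours. Bring wild types stained at the same time so that we can confirm they have faded, and then collect the larvae whose placodes still shine, which should be about one in four.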